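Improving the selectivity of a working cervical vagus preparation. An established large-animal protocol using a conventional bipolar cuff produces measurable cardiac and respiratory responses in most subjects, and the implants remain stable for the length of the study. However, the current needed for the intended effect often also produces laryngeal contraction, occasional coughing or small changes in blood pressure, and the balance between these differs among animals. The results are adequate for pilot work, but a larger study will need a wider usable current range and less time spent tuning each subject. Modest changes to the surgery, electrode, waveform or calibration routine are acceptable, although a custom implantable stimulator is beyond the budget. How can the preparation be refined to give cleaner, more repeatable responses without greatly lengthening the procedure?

I would switch to a snug cuff with six to eight contacts around the nerve, flanked by guard rings, and select contacts with a short automated sweep. Percutaneous leads and a switch box let you keep an external stimulator. Fascicle position varies among animals, so choosing the contact afterward is the likeliest way to widen your range. Expect some laryngeal activity to remain, because those motor fibers have lower thresholds than cardiac fibers.

At surgery, standardize cuff level and orientation, stay well caudal to the superior laryngeal branch, exclude the sympathetic trunk where separable, and add a strain relief loop. Leakage to nearby branches is the most fixable side effect, and a guarded tripole with a silicone sheet around it helps. Laryngeal EMG identifies the route: leakage gives a short latency response, while recurrent laryngeal activation arrives several milliseconds later.

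Start with charge-balanced pulses of 200 to 250 microseconds at 10 Hz, in 10 second trains with about 30 seconds of recovery. Step from 0.1 toward 3 mA, within the contacts' charge limits, recording EMG, heart rate, pressure and breathing. Screen contacts coarsely, then refine the best two, which should take 20 to 30 minutes. Choose the widest gap between the target response and the first unacceptable effect, and express dose relative to each animal's threshold. Recheck awake after about two weeks, since anesthesia suppresses cough and healing shifts thresholds.

If coughing limits you, reduce frequency and ramp each train over a couple of seconds. If laryngeal contraction does, try quasi-trapezoidal pulses for anodal block of large fibers, accepting extra tuning. For a purely cardiac target, cuffing below the recurrent laryngeal takeoff works better but means thoracic surgery.

If new cuffs are unaffordable, keep the bipolar design, improve its insulation and test both polarities. Either way, compare old and new configurations in three or four animals before committing.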